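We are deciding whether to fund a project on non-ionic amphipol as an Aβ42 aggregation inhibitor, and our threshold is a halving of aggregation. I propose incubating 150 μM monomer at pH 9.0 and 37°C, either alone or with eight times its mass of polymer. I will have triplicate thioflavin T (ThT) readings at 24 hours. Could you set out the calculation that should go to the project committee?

Do not base the decision on the fluorescence ratio. Under these conditions ThT barely rises, yet electron microscopy shows abundant fibrils. The polymer might block dye binding, or it might really lower fibril mass, since a minority of the peptide can crowd a grid.

If the signal is low, first examine several negatively stained fields from both samples to establish whether fibrils are present.

Your threshold then requires a dye-free measurement. Pelleting is worth trying, although it is not validated for this mixture. Confirm that, with polymer present, preformed fibrils sediment and fresh monomer does not. Once the polymer-free control plateaus, read both samples against matched blanks, centrifuge, and measure total and supernatant peptide by HPLC. The difference is the pelleted amount.

Calculate percent inhibition as 100 × (1 − pelleted fraction with polymer / pelleted fraction without polymer). If fluorescence drops clearly more than pelleted peptide, ThT is overstating the benefit, though this does not reveal why. Tell the committee that the threshold is met only if the dye-free result reaches 50%.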